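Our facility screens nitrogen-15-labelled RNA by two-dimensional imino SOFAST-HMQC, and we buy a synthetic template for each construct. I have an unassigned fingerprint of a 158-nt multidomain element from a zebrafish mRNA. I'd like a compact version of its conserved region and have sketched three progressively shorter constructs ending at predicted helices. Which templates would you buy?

Buy a series trimmed from both ends in tens, then asymmetric versions, including some shorter than any that fail. Your HMQC reports on the same imino groups as a proton spectrum, so compare cross-peaks under identical conditions. Misfolding can reverse once a stray strand is removed, and predictions can overlook one essential terminal base.

When neighbours differ, order every length between them, even if neither passes. Keep the shortest with all core cross-peaks and no new ones, and verify it by NOESY. Such sensitivity is sparsely documented, so let those spectra decide.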